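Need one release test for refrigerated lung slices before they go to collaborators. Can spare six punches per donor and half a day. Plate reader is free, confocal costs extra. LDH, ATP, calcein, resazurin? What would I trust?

Use resazurin, read after rewarming and compared with the same donor's fresh tissue. It is cheap, needs no extraction, and shows whether the tissue can resume metabolism.

Assay three equal-sized punches on cutting day and store the other three with the batch. At release, wash those into warm culture medium, allow two hours at 37 °C, then incubate for two hours in 10% Alamar Blue. Read 100 µL of supernatant at about 560/590 nm and subtract a reagent blank. Keep timing, volume and gain identical on both days. Afterwards, kill one of the fresh punches with 1% Triton and reassay it for a negative control.

I'd provisionally release at a mean of 70% of fresh signal or better, with no punch below 50%. Those are working limits to refine against your collaborators' results. Short recovery can underestimate viability, so retest borderline punches after a night in culture before rejecting the batch. Avoid large airways and vessels when choosing punches, as they add scatter.

ATP is the best alternative if you already have a reliable homogenization method, but it destroys the sample. LDH can look reassuring because enzyme from dead cells has washed away. Calcein can also mislead after weeks in the cold, since cells with little metabolic activity can still stain as live. It only justifies the confocal fee when you need to see where the damage is.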